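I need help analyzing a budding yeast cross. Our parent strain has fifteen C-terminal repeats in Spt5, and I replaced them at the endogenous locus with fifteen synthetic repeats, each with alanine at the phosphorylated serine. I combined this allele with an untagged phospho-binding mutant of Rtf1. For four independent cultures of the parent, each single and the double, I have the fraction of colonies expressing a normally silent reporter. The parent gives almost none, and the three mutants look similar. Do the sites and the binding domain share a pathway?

Your replacement has fifteen repeats, just as the parent does. Repeat number matters when substitutions are built on a shortened array, because the truncation is an extra mutation that can make two defects in one pathway look strongly synergistic. Your double mutant carries only the two intended changes, so the ordinary four-genotype analysis is right and you need no further array constructs.

1. Calculate the expressing fraction in each culture. Treat cultures as the biological replicates, since colonies from one culture share a history.

2. Average the fractions for each genotype, and confirm that the parental background is negligible beside the mutant values. Call the Spt5 mutant mean a, the Rtf1 mutant mean b and the double mutant mean d.

3. Work out both expectations. Independent effects give a + b − ab. Epistasis gives about max(a, b), because breaking an already broken pathway adds little.

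4. Subtract each expectation from d and put a confidence interval on each difference. Carry through the variation among cultures for all three mutants, since the expectations are themselves estimates.

5. Check that your data can separate the models. The gap between them is min(a, b) × (1 − max(a, b)), which is small if either single rarely expresses the reporter. If both fit, report that and grow more cultures.

6. Interpret the outcome. A double that matches the stronger single and falls clearly below independence supports a shared pathway. One that reaches or exceeds independence, and clearly exceeds the stronger single, makes separate contributions more plausible, although partial-function alleles in one pathway can also enhance each other.

Your three similar mutants point toward epistasis. If the intervals bear that out, report that the genetics supports a shared pathway for this phenotype. Evidence that Rtf1 binding depends on those phosphosites would strengthen the case.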